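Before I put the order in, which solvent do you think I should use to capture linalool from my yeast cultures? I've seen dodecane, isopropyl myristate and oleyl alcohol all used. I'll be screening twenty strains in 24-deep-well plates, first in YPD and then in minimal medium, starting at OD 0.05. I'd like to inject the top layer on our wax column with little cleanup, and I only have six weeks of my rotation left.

I'd order isopropyl myristate, at least 98% pure. Yeast tolerates it well, it captures linalool better than dodecane, and it barely evaporates from plates. It also elutes well after linalool on a wax column.

1. Use polypropylene plates with 2 mL of culture and 400 µL of solvent, added at inoculation. Grow under a breathable seal for 72 hours at 30 °C and about 250 rpm, checking that nothing splashes the seal.
2. Buffer the minimal medium near pH 6, because linalool rearranges in acid.
3. Spin at 3,000 × g for five minutes. Dilute 50 µL of the top layer tenfold in ethyl acetate containing an internal standard, such as 2-octanol.
4. Inject with a 10:1 split and finish with a hold near 240 °C, within your column's limit, to clear the solvent. Prepare standards in the same mixture, and divide the undiluted overlay concentration by five for titer.

Spend the first week on one pilot plate, testing the parent strain in both media with and without overlay, plus a linalool spike for recovery. Inject a solvent blank too.

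Dodecane is the fallback if your column can't run that hot, though it evaporates more and captures less. I'd skip oleyl alcohol, which is viscous and slow to clear the column. Once the pilot passes, three plates per medium give you triplicates with room for controls.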